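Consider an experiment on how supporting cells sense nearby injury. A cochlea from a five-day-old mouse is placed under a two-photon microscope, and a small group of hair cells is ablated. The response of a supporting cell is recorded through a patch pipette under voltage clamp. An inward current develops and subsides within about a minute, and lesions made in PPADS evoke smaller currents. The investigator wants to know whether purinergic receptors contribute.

The controls required depend on what is measured. When the readout is two-photon fluorescence, injured cochlear epithelium can brighten without any calcium indicator, with similar timing and PPADS sensitivity. Such experiments need matched lesions in indicator-free tissue.

Here the readout is electrical, and a change in tissue optics cannot contribute to it. The ordinary analysis therefore applies. Subtract the pre-lesion holding current, measure the peak, and compare fresh lesions with and without PPADS, using drug-free pairs to check for rundown. A consistent reduction beyond rundown supports a purinergic contribution to the current.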